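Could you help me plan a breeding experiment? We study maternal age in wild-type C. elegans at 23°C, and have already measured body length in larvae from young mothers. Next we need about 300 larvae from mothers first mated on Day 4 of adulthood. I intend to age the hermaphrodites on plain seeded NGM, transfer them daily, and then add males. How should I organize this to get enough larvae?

Keep the males, because your mothers will have used nearly all their own sperm. However, aging them entirely on plain plates may give you fewer larvae than you could get. One day of FUdR at the start of adulthood, followed by its removal, can increase the offspring from a Day 4 mating, even though the drug is normally used to prevent hatching.

1. Bleach gravid adults and put the eggs on seeded, drug-free NGM at 23°C. Call this hour zero.
2. At hour 48, when the animals are roughly late L4 to young adult, start 25 µM FUdR.
3. At hour 72, wash them onto seeded plates without drug. This step is essential, so do not leave them on FUdR as in a lifespan assay.
4. Keep the mothers apart from any progeny, and raise males that will be Day 1 adults at hour 144.
5. At hour 144, combine the mothers and males, using no sodium azide during handling.
6. Collect the larvae as they hatch.

Run this at small scale first, since the evidence is slender and the dose and timing may not be optimal. Set up four groups: pulse with males, pulse only, males only, and neither. Record viable offspring per mother, including zeros, and the fraction producing any. Divide 300 by the mean yield in your chosen condition to estimate the mothers required, then add a margin for losses.

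Your purpose calls for one more control. We do not know how the pulse works, and you cannot assume it leaves larval length unchanged. Include young mated mothers given the same treatment, and keep untreated groups at both ages, so that a drug effect cannot pass for an age effect. If it alters length, use more untreated mothers instead. Any benefit for matings after Day 4 would need its own test.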